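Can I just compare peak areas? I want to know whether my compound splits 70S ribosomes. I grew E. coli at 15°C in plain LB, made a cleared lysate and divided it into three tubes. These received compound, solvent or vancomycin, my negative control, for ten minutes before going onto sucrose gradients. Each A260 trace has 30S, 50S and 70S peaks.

Most people would start by integrating the peaks, and that is right here. Subtract the baseline, calculate 70S/(30S + 50S + 70S), and compare the compound with both controls across replicates.

Vancomycin becomes a doubtful negative control when living cells spend about a doubling in it in the cold. A particle can then appear near 40S, possibly through lysis, and pass for a large-subunit precursor. Your drugs went into cleared lysate, so no cells were exposed to them. You can use your control as planned, without a time course or chase.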